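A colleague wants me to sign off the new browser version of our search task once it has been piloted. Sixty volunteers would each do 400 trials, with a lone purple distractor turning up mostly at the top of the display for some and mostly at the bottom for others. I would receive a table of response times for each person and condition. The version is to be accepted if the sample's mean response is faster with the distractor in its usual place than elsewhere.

Seeing one row per person makes me think of reliability. These suppression scores are poor at distinguishing individuals, so correlating them with a trait would mean first estimating reliability with and without outliers.

Our acceptance rule, though, uses the sample mean, and at that level the effect is robust. The simple difference answers it without any adjustment for capture.

I'll subtract usual-place from other-place response time for each volunteer and test the mean against zero. If it is convincingly positive, I'll sign the version off.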